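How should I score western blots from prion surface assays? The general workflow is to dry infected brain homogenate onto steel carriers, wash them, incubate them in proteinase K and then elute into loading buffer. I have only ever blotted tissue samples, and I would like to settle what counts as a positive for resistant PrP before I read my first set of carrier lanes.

A positive is signal that outlasts digestion on infected carriers while vanishing from identically prepared uninfected ones. Don't insist on the 6–8 kDa drop you know from tissue. Steel-bound PrP can persist as fainter bands at the undigested height, and you would wrongly reject those.

Make sure both carrier types show ample PrP without enzyme, and adjust the protease until uninfected carriers go blank. In free homogenate, uninfected signal should disappear and infected signal should shift. This behavior is documented only narrowly, so use those controls to establish your own system's pattern.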